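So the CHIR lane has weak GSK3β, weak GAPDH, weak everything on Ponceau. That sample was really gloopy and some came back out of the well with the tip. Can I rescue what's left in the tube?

Yes, very likely. The gloop is genomic DNA, which pulled the sample out and left the lane underloaded.

1. Shear it with three 5-second sonication pulses, or about ten passes through a 25G needle, until it pipettes without strings. Benzonase also works, but not in SDS sample buffer.
2. If it is still plain lysate, spin it and repeat the protein assay before adding sample buffer.
3. Heat it in sample buffer at 95 °C for 5 minutes, spin at full speed for 5 minutes, and load from the top. If it is still thick, dilute with 1× sample buffer and load proportionally more.

Treat the control the same way, rerun them together, and check that Ponceau is even before reading anything into GSK3β.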